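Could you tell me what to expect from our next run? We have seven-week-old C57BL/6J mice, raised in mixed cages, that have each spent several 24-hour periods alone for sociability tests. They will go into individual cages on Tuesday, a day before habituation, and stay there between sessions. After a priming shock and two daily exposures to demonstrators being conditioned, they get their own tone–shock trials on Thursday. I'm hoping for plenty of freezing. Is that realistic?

Young C57BL/6J observers with this history freeze less after two days of solitary housing than observers kept in groups. Expect Thursday's shortfall mainly in their own tone–shock trials, where you could mistake it for weak learning. Isolation might reduce the boost from witnessing distress, or it might lower conditioning or freezing generally. The plan is the same in either case. Cancel Tuesday's move, keep the mice with their cagemates before and between sessions, and take each out only briefly for procedures. Run it that way and expect more freezing during conditioning.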